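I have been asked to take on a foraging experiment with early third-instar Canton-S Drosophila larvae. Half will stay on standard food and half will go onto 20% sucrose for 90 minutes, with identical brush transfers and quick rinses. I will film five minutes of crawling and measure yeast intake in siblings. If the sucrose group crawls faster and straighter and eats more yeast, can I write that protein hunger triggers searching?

Handling could excite the larvae, but both groups get the same transfers, so I can leave that aside. I am less comfortable about borrowing the explanation for one measurement from another. An intervention that changes two things in an animal can move two measurements in step for unrelated reasons.

What else does mine change? Dividing 200 g per litre by 342 g per mole gives 0.58 M, which is probably enough to cost the larvae water. I would be charging the whole movement effect to protein when much of it could be thirst.

Indeed, larvae drink roughly twice as much after this treatment, and they crawl about normally again after 15 minutes on water, still without protein. The yeast result would support protein appetite, but movement needs a rescue test of its own.

I will add that 15-minute water group, film it beside fed larvae and larvae kept on sucrose, and measure drinking. To test the appetite, I will use complete food with 20% sucrose added. If I cannot fit these in, I will report yeast intake separately and say that faster crawling may reflect thirst, protein hunger or both.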